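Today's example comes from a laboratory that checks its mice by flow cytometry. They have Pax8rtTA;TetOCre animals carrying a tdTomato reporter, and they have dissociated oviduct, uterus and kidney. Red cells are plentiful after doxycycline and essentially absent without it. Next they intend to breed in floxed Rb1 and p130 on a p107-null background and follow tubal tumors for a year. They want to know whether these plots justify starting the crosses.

Before you say yes, ask how they chose those organs. They followed the promoter. But TetOCre is a separate transgene, and it can fire where Pax8 would never lead you to look. In this line it recombines thymic epithelium without doxycycline, even while the oviduct stays clean.

Now ask what their mutation does there. Losing the RB family frees E2F, Foxn1 rises, and the epithelium multiplies. The thymus can grow enough to suffocate a mouse within a couple of months, and these people need a year.

So here is what you do. First, write down where the driver is expressed, where it leaks, and where the mutation could hurt. That puts oviduct, ovary and thymus at the top, with uterus and kidney behind.

Second, take about twelve age-matched reporter mice. Give half 2 mg/mL doxycycline in their water for two weeks, and never treat the rest.

Third, harvest the same organs from everyone. If you remember one tube, make it the untreated thymus, because that tube distinguishes leak from something the drug induced.

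Fourth, digest the thymus enzymatically, gate on live CD45-negative, EpCAM-positive cells, and divide the red cells in that gate by everything in that gate. Use all live cells as your denominator and thymocytes will bury the answer. Confirm on keratin-stained sections.

Fifth, read each organ separately. Expect drug-dependent oviduct labeling, a negative ovarian surface, and red thymic epithelium in both groups. Published evidence is limited, so your colony's own number matters.

Finally, if the thymus is red, pilot the real genotype on and off doxycycline, since a reporter cannot show overgrowth. Watch breathing, and compare thymus weight and histology with Cre-negative littermates through the planned endpoint. If it enlarges, finish earlier, validate an Ovgp1-based driver, or graft organoids recombined in culture. Would less doxycycline help? No, because the leak never needed any.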